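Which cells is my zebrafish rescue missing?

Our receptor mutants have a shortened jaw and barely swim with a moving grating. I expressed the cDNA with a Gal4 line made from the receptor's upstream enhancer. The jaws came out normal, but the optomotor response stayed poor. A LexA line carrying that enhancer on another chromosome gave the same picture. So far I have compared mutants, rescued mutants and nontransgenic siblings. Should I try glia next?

Best answer: First put fish carrying only a driver, with normal receptor function, in front of the grating. An enhancer fragment can itself disturb one trait while sparing another, so your transgene could be repairing the jaw and spoiling the swimming. Moving to LexA on another chromosome kept that fragment.

Test each line without an effector, at the copy number used for rescue, against driver-free siblings. Score jaw and swimming separately. If both lines swim poorly, suspect the shared DNA. Compare your rescued mutants with these fish too, since weak rescue with a harmful driver cannot locate the gene's action.

Then choose a driver from an unrelated locus, verify that it overlaps your candidate cells using an endogenous reporter, and confirm that it is harmless alone. Repeat the rescue with the old fragment crossed out entirely. Restored swimming would support action in the new driver's cells.

The evidence for such interference is narrow and comes from flies, so let these controls decide. If both drivers are clean, move on to coverage, timing, dose, isoform and background.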